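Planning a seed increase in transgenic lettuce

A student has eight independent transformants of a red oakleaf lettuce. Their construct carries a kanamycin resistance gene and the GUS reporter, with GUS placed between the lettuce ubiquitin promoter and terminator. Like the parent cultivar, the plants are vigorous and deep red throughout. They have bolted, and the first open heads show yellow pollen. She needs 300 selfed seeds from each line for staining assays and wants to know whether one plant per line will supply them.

One plant per line should be enough. Deep red lettuce is a concern when the color is betalain from strong RUBY expression. Such plants may set only 0–50 selfed seeds, apparently through male sterility, and should receive wild-type pollen. This construct contains no RUBY, however. The red is the cultivar's own anthocyanin, and the promoter alone is no reason to expect poor fertility. The student should let the plants self as usual, collect ripe heads about two weeks after they flower, and budget roughly a thousand seeds per healthy plant.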